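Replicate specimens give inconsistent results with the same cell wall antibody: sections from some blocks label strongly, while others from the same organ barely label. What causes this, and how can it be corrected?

Uneven fixation or resin infiltration is the likeliest cause, particularly if weak blocks are soft or tear. Process 1 to 2 mm pieces together, vacuum infiltrate fresh 4% formaldehyde, fix overnight at 4 °C, and standardize infiltration and curing.

The blocks may also differ in developmental stage or epitope masking, so match sampling position and age. Staining variation, especially sections drying out, is the other candidate, and a humid chamber helps.

To distinguish these, recut strong and weak blocks deeper and label them on one slide, testing an unrelated wall antibody alongside. If the difference disappears, suspect staining or the block surface. If both antibodies are weak, suspect processing and embed fresh material. If only yours is weak, try unmasking, such as pectate lyase for hemicellulose epitopes. For xylan backbone antibodies in cereal grain, try 2 M urea for 30 minutes, then 0.1 M NaOH for 30 to 60 minutes, to swell walls and remove acetyl groups that may block binding. Differences that persist may be biological, so compare at least three plants.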